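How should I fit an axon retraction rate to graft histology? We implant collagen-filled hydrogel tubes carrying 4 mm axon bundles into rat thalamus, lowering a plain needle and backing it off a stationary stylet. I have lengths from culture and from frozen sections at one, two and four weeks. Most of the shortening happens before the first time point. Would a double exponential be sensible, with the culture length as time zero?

Lengths like these arise from three things together: delivery, later degeneration and sectioning. Brain entering the needle on its way down can compress a bundle before release, and thin sections can tear it or miss its ends. Your fast component could therefore be mechanical, and these data cannot separate it out.

Collect a new series with the tip closed during descent. Heat-seal snug polyurethane tubing, cut the seal back to 0.5 mm, and give it three axial slits. Confirm in a gel phantom that it withstands insertion but yields to light pulling. Sleeve the loaded needle aseptically, open the dura and advance to target. With the needle secured, lift the sleeve until the tip breaks through. Now back both off the stylet, held on its own arm.

Use animals euthanised immediately as time zero. At every time point, take 2 mm slabs enclosing the track, allow about a week per antibody step, clear them and measure by confocal microscopy. The sleeve has only modest, qualitative support, so check time zero against culture images before fitting any rate.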